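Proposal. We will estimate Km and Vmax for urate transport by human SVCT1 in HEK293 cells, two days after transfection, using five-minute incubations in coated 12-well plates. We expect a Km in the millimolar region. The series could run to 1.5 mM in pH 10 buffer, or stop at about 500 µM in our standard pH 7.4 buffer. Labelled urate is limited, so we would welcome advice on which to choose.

Review. Only one option approaches the range you need, and it is the one that looks hostile to a protein. Such options tend to be discarded by multiplying plausible penalties, although nobody has shown that activity tracks the bulk concentration of one ionic form, or falls on both sides of neutrality.

Here you might halve uptake for dianion formation, deduct more for stress, and arrive at 40% of normal. That would be more than twofold too low, and would leave you fitting two constants to a nearly straight line. For unknown reasons, SVCT1 takes up urate about equally well at pH 10 and pH 7.4 over five minutes.

I would take the alkaline option, with a check first because the evidence allows modest differences. Compare mock-subtracted clearance of 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer, using 20 mM CAPS at pH 10. If uptake is linear, the cells stay intact and the ratio is near one, run the series to 1.5 mM. Report the constants as pH 10 values, and acknowledge that a Km near your top concentration is poorly constrained.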